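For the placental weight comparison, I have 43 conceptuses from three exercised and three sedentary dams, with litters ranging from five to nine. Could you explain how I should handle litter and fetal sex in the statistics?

Treat the dam as the experimental unit, because she received the exercise. Your sample size is therefore three per group. I would fit a linear mixed model with exercise and fetal sex as fixed effects and dam as a random intercept. In R, with lmerTest loaded, use lmer(weight ~ exercise + sex + (1 | dam), data = d).

- Use Kenward-Roger degrees of freedom. Expect about four for exercise; a value near 40 suggests littermates are being treated as independent.
- Keep sex in the model, since male placentas tend to be heavier. Treat any exercise-by-sex interaction as exploratory, and use PCR on leftover tissue if sex is missing.
- Add litter size only as a sensitivity analysis. Larger litters tend to have lighter placentas, but exercise could itself alter litter size, and six dams support little adjustment.

If the fit is singular, or you want something simpler, run a t-test on the six litter means. Where sex ratios are uneven, first average the male and female means within each litter.

Plot individual placentas by dam with litter means overlaid, and report the difference with its 95% confidence interval. Only a large effect will be detectable, so a nonsignificant result is inconclusive, and more power will require more dams.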